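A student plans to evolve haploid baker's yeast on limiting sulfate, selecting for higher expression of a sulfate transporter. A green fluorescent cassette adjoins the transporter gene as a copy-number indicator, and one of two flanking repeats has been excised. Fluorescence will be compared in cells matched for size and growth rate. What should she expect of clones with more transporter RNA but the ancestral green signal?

The familiar worry, that growth differences distort fluorescence, is met by matching the cells. More troublesome is that one gene's fate will be inferred from another's output. Whenever detection depends on a further event that need not happen, some true cases land in the wrong category. In certain yeast DNA repair assays, colonies with a correctly rebuilt nutritional gene fail, for unknown reasons, to grow on the test plate, and are credited to a different repair pathway.

For this student, the further event is inclusion of the cassette in the amplified segment. Sulfate limitation favours extra transporter whether or not the cassette comes too. Any error will thus inflate the promoter class at the expense of amplification.

In E. coli, duplications still form after a flanking repeat is removed, can outcompete promoter mutations, and can exclude the nearest marker. She should suspect that some of her yeast clones will be similar, though the bacterial case cannot say how many. Increased green is evidence of amplification, but ancestral green settles nothing.

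She should prepare DNA with as little unselected growth as possible and measure the transporter gene by qPCR. Subtract the Ct of a single-copy locus on another chromosome from the transporter Ct, then subtract the same difference in the ancestor to obtain ΔΔCt. With efficiencies near 100%, copy number is 2^(−ΔΔCt). Sequence the promoters of those same clones before assigning any of them.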